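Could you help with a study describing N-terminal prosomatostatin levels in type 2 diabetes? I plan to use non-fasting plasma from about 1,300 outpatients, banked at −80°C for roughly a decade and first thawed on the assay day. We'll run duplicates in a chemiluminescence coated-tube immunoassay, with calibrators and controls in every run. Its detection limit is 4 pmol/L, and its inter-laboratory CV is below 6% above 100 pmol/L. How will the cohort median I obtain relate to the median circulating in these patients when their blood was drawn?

Your cohort median should closely match the median circulating at the time of collection, within ordinary assay calibration error.

The step to consider is freezing and thawing, since degradation or aggregation could hide the peptide from the antibodies and lower the readings. To shift a median, though, that would have to remove an appreciable fraction from a large share of the samples, which is unlikely here. The N-terminal fragment is measured precisely because it is much more stable than mature somatostatin, which disappears from the circulation within minutes. At −80°C, proteolysis is effectively halted, even over a decade. Freeze-thaw damage is mainly a concern with repeated cycles or long periods at room temperature, and your samples will be thawed once and assayed that day.

The assay also suits the purpose. Concentrations are typically a few hundred pmol/L, far above the 4 pmol/L detection limit and within the range where the CV is below 6%. Duplicates reduce random error, calibrators and controls keep the runs comparable, and with about 1,300 patients the remaining scatter will barely move the median. Any effect of a recent meal was part of what was circulating when the blood was drawn, so it belongs in the quantity you are estimating.

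Mix the thawed samples, assay them as planned, and report the median and interquartile range as non-fasting plasma concentrations, stating the storage conditions in your methods.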